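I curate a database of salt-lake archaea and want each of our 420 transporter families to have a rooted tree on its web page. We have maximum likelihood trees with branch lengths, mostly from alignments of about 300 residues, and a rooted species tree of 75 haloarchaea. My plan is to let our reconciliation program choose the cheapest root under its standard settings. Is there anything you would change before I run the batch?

I would change the costs and let reconciliation root only some of the families. Haloarchaea exchange genes readily, and heavy transfer drags the cheapest root toward the tips. Errors in trees from short alignments displace it further.

Start by rooting everything with minimal ancestor deviation (MAD), which is little affected by either problem. It chooses the position minimizing the root mean square of 2d(a,i)/d(i,j) − 1 across leaf pairs, where d is path length and a is the ancestor of leaves i and j under that root.

Reconcile those trees with your species tree and divide each transfer count by the number of leaves. Up to roughly 0.05, or 0.1 for a nearly error-free tree, use the reconciliation root with loss/duplication/transfer costs of 1/2/5. These place roots better than the usual 1/2/3, even where transfer is common. Above that level, tuning is not enough, so publish the MAD root.

The cutoffs are approximate because counts depend on costs and tree quality. Flag families with very uneven evolutionary rates, since these weaken MAD.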